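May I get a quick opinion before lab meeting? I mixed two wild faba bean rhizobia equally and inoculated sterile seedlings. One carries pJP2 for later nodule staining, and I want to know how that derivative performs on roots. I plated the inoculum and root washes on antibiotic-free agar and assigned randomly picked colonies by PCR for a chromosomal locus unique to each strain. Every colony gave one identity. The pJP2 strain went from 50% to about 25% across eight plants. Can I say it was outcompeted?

Yes, provided the plants agree. Wild rhizobia can shed pJP2, which creates a false decline when strains are counted by plasmid-borne resistance or staining. You plated without selection and identified colonies by their chromosomes, so cells were assigned correctly with or without the plasmid. No retention correction applies.

For each plant, calculate [p/(1−p)]/[p₀/(1−p₀)] from the final share p and initial share p₀. Your overall figures give about one third. Average the log indices, and if their confidence interval lies below zero, report that this derivative was outcompeted on roots.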